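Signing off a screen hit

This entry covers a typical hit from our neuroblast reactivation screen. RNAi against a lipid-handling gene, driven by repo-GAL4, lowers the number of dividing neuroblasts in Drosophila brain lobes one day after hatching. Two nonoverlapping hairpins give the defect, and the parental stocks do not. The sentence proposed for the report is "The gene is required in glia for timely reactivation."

A hasty report can credit the wrong cells when it takes a glial subtype from a driver's nickname. For instance, the "subperineurial" line moody-GAL4 is also active in close to half of neuropil glia at this age, so subtype claims need counts of the labeled cells. Here, however, the driver is the pan-glial repo-GAL4 and the sentence claims only glia. It holds whichever subtype is responsible, so use the ordinary sign-off.

1. Confirm that all genotypes shared food, temperature and collection times, because reactivation depends on feeding and age.
2. Compare each knockdown with its driver-only and hairpin-only controls, because either insertion could affect growth by itself.
3. Treat each larva as one replicate, because its two lobes are not independent.
4. Show both hairpins, because their agreement makes an off-target effect unlikely.
5. Approve the sentence as written. Sorting the labeled glia into subtypes would not change it, so that work is unnecessary for this report.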